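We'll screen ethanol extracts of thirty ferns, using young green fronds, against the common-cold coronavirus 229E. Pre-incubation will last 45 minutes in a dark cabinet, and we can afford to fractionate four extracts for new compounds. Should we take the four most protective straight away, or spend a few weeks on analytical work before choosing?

Picking the top scorers assumes that strong activity signals unusual contents. That fails when the samples share a familiar substance so potent that a trace earns full marks.

Your fronds will probably contribute pheophorbide A from their chlorophyll, and 229E is enveloped. Pigment-rich extracts could take places from better leads.

I'd do the analysis, aimed at that compound, because it can be the sole source of a leaf extract's protection even after incubation in the dark. Evidence from different labs is inconsistent, so establish its potency yourself, in three independent runs with your virus, cells and lighting. Measure it in all thirty extracts by HPLC at 650 nm against a standard, and convert each dose's pigment content into expected protection. Dilute where that nears 100%. From non-toxic extracts protecting above 80%, choose up to four with the largest significant margins over expectation.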